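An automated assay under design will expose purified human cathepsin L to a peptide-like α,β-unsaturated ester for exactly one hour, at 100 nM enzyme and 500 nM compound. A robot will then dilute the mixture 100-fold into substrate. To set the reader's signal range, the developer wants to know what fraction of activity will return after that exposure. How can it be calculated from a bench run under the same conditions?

A quick reading of one-hour recovery goes wrong when it is extended to longer contact or turned into a general claim of reversibility. Some unsaturated esters let cathepsin L recover well after 1 hour and scarcely at all after 12. Here, though, the robot ends the exposure at exactly 1 hour, so a one-hour bench incubation produces the very quantity wanted.

The calculation follows from the dilution. A 100-fold step leaves 1 nM total enzyme and 5 nM total ester. As enzyme is freed, the product trace steepens until it reaches a steady slope. At fixed substrate concentration, that slope is v = c × E, where E is the concentration of working enzyme and c is a constant.

A vehicle sample held for the same hour and diluted identically shares both c and the ordinary loss of activity with age. Taking the ratio cancels these, giving fraction recovered = v(ester) / v(vehicle).

Run the single one-hour incubation, label the ratio with that exposure time, and use it to set the reader's range.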